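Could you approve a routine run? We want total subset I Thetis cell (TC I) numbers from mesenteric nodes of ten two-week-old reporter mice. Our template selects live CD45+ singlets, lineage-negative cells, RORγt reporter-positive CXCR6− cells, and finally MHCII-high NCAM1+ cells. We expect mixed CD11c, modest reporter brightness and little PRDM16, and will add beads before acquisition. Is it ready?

One of your compulsory markers is also one you expect to be faint. Whenever a boundary drawn for strong examples runs through a weak population, real members vanish before anything else can identify them. Microbiome researchers meet this when an abundance filter, tuned on a control containing only common bacteria, erases rare species from natural samples.

Your reporter step will discard the dimmest TC I before NCAM1 is consulted, so your "total" will be little more than half the truth. TC I express so little RORγt that about 40–50% are reporter-negative in these nodes at two weeks. Switching to RORγt fate mapping would leave most of those unlabelled.

Delete the reporter requirement before you run. Keep the other gates, place the NCAM1 boundary using a fluorescence-minus-one control, and count the entire MHCII-high NCAM1+ population. Then display the reporter within it, expecting 50–60% positivity. If nearly everything is positive, look for a RORγt gate left upstream.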